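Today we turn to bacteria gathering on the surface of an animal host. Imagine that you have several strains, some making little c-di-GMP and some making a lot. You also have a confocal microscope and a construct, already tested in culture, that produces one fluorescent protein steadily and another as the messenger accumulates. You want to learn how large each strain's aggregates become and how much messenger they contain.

The natural first move is to read both answers from that construct. Yet it can loosen aggregates in whichever strain induces it hardest, and then both answers are unreliable. No image threshold repairs that. Instead, measure morphology in additional animals, equally dosed and timed, whose bacteria carry just constitutive GFP. Believe a strain's sensor only if its aggregates match that reference in size, count and compactness. Test your strongest inducer first, since wild type cannot vouch for it. We do not know how common this problem is, so check your own construct.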